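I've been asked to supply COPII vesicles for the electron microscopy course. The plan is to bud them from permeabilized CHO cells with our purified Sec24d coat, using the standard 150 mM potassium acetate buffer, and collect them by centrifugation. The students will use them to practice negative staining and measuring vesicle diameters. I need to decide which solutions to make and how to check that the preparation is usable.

Does the buffer need any thought? Acetate sits in the cargo-binding B site of human Sec24a crystals grown in 500 mM acetate, and it might compete there in assays. If I were measuring p24 capture or its inhibition by 4-phenylbutyrate, I would move to chloride for that reason.

But the students are only staining vesicles and measuring their size. Nothing they record is a measure of binding at that site. I just need good budding, which the standard buffer gives.

So I'll permeabilize, wash and bud in acetate, using the coat stocks as they are. After the incubation I'll spin out the donor membranes, collect the vesicles from the supernatant and resuspend them gently. I'll carry a no-coat tube through alongside, then look at a grid from each to make sure that I have coat-dependent vesicles and not just membrane debris.

There is no call for a buffer exchange or a comparison of salts here. I'll make up the usual acetate buffer and book the ultracentrifuge.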